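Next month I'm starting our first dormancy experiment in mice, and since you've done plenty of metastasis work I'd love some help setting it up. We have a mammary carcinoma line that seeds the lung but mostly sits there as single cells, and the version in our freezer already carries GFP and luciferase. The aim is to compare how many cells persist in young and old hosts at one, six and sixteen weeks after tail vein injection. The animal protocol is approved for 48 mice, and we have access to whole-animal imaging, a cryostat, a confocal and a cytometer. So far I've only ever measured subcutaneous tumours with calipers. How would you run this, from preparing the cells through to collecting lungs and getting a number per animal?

I'd count GFP-stained cells in lung sections, using bioluminescence only to watch for outgrowth, since it misses scattered single cells. Allocate eight mice per age per time point, typically females aged 2 to 3 and 18 to 20 months.

First check host tolerance, because immunocompetent mice can reject GFP and luciferase, and age differences in rejection could mimic dormancy effects. Tolerant hosts are best. Otherwise, pilot against unlabelled cells using an independent tumour marker.

Use mycoplasma-free, uniformly GFP-positive cells above 90% viability. Filter at 40 micrometres and inject your line's established dose, or around 200,000, in 100 microlitres of PBS. Practise beforehand, warm the tails and alternate age groups. Image within a few hours, ten minutes after 150 mg/kg luciferin, to identify failed injections, then weekly.

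At collection, perfuse PBS through the right ventricle. Tie off one lobe for flow with counting beads, inflate the rest with 4% paraformaldehyde, fix overnight, cryoprotect in 30% sucrose and embed in OCT.

Cut 20 micrometre sections and stain ten to fifteen, evenly spaced, for GFP, Ki67 and DAPI. A far-red secondary for GFP reduces trouble from autofluorescence in old lungs. GFP may or may not stay on through months of dormancy, and fading would look like cell loss, so check a few early and late sections from each age for GFP-negative cells with an independent tumour marker. Count blind, scoring single cells and clusters separately, and report cells per square millimetre for each mouse. Compare later counts with each age's week-one mean to separate persistence from seeding.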